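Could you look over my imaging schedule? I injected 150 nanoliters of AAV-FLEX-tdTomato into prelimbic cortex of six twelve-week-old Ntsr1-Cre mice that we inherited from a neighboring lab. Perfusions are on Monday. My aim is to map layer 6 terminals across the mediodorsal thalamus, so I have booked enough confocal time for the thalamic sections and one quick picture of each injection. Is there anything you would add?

Yes, add the nucleus accumbens and a proper layer stain, because your schedule could miss the main projection. Labs disagree about what this driver labels prefrontally. You might get a modest number of layer 5a neurons that heavily innervate accumbens, with nothing in layer 6, as associated with GN220. Or you might get predominantly layer 6 corticothalamic neurons and occasional layer 5 cells, as associated with a line listed as GN209.

Before Monday, ask your neighbors which founder they gave you. Its role in the difference is untested, so your own sections must decide.

After perfusion, section the entire brain and immunostain tdTomato. Stain adjacent prelimbic sections for calbindin, Ctip2 and FoxP2. Layer 5a falls below the calbindin band and above the Ctip2 band, while FoxP2 identifies layer 6.

At the microscope, count labeled neurons by layer, then image accumbens and thalamus in all six mice. Missing thalamic fibers mean little when few cells are labeled. Should layer 6 be empty, try FoxP2-Cre, remembering that it also labels axons reaching the ventral tegmental area.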